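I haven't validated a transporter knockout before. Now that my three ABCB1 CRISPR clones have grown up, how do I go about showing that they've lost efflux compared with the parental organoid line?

I'd run a rhodamine 123 efflux assay by flow on all three clones and the parent, each with and without tariquidar. A true knockout should retain dye like the inhibited parent and gain nothing further from the inhibitor. Pilot the parent first, because undifferentiated organoids may express little P-gp. If the shift is under about twofold, try three to five days of differentiation.

Grow all lines side by side, remove the matrix, and dissociate gently with TrypLE. Use roughly 100,000 cells per tube, and load with 0.5 µM rhodamine 123 for 30 minutes at 37 °C. Wash cold and keep an aliquot on ice as time zero. Chase the rest in dye-free medium for 60 to 90 minutes at 37 °C with 1 µM tariquidar or matched DMSO, including 10 µM Y-27632 throughout. Chill, add DAPI, and record median fluorescence in live singlets, with unstained cells for background.

Report the tariquidar to vehicle ratio for each line over three separate passages, expecting about 1 for knockouts. Using each line's own ratio controls for clonal differences in loading. Look at the histograms too, since a residual dim population that disappears with tariquidar suggests a mixed clone.

Alongside this, sequence across the cut site to confirm disruption of every allele, and check protein by western blot or UIC2 surface staining. Don't boil the western samples, as P-gp aggregates. qPCR alone won't do, because edited transcripts can persist. If a clone still responds to tariquidar, look for a wild-type or in-frame allele. Dye loss that ignores tariquidar is more likely leakage or another transporter.

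Calcein-AM accumulation, at 0.25 µM for 20 minutes, is a quick second test. Use dissociated cells, since intact organoids pump into their own lumen, and look for loss of the tariquidar shift, since a brighter clone may simply have more esterase activity. If dissociation kills too many cells, image tariquidar-sensitive rhodamine accumulation in intact organoid lumens relative to the epithelium, and for drug transport claims, use bidirectional digoxin on monolayers. Freeze early vials of each clone before you start.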